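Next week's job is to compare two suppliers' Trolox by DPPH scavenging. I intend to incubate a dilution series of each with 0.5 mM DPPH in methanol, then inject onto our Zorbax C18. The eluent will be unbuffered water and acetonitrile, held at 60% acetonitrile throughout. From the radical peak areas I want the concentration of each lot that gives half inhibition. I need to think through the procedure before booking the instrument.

DPPH on C18 makes me look at the solvent programme first. Unbuffered gradients that begin with mostly water can turn the injected radical into DPPH-H, sometimes removing the whole peak even at 1 mM. With such a programme, I would compare DPPH alone under the gradient and under isocratic 60% acetonitrile before trusting a small peak.

But my method already sits at 60% acetonitrile from start to finish. It has no water-rich stage, and it is the very condition I would use as the reference. There is no gradient loss to investigate, so the ordinary procedure will do.

1. I will equilibrate the column in the planned eluent, with nothing added.
2. I will make fresh DPPH in methanol, shield it from light, and prepare matching dilutions of both Trolox lots, wide enough to bracket half inhibition.
3. I will mix replicate reactions at a final 0.5 mM DPPH. Controls will get methanol in place of Trolox solution.
4. I will incubate them in the dark, staggering the starts so that each has reacted for the same time when injected.
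5. I will keep flow and injection volume constant, space controls through the sequence, and integrate the radical at 517 nm.
6. I will calculate percent inhibition as 100 × (control area − sample area)/control area.
7. I will plot inhibition against Trolox concentration, interpolate the 50% point for each lot, and judge any difference against the scatter among replicates.

A peak smaller than the control can be read as scavenging in the usual way. I am keeping 0.5 mM and booking the instrument for the method as planned.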